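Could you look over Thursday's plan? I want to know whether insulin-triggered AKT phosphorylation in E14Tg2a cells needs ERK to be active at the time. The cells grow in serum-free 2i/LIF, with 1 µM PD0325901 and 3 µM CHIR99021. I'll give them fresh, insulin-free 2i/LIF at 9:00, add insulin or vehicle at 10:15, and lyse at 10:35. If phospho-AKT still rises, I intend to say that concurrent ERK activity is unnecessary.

Your timing makes that a fair test. Trouble with 2i arises when a response takes a night or several days to develop. CHIR99021 pushes phosphorylated ERK (pERK) up, and in this medium it starts returning some 8 hours after a feed. For such a response I would use 1 µM PD0325901 alone in serum/LIF. You will stimulate and lyse between 75 and 95 minutes after feeding, well inside the roughly 4 hours when pERK is undetectable.

Feed all wells together, and keep the insulin and vehicle wells on the same clock. Lyse on ice with phosphatase inhibitors, and measure phospho-AKT against total AKT. Not every lab sees the same ERK kinetics, so probe those lysates for pERK and total ERK too, with an uninhibited serum/LIF lysate as a positive control.

A rise in phospho-AKT with blank pERK lanes supports exactly your claim, that the event can occur without concurrent ERK activity. Keep the cells in 2i and run Thursday's experiment as written.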